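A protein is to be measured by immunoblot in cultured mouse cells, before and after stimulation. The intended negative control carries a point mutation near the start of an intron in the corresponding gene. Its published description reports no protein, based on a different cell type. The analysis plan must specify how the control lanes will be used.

Begin by blotting the study's own mutant cells for total target protein, unstimulated and stimulated, beside a wild-type dilution series and a validated null of the same cell type. Choose an epitope outside any skipped exons. Splice mutations often do eliminate protein, yet one reported blank in macrophages can give a band in embryonic fibroblasts, so the published description cannot settle this control's status.

If wild type alone gives the band, retain the mutant and record the detection limit. If all three do, change antibodies. If the mutant shows signal that the null lacks, substitute a validated deletion wherever absence matters.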